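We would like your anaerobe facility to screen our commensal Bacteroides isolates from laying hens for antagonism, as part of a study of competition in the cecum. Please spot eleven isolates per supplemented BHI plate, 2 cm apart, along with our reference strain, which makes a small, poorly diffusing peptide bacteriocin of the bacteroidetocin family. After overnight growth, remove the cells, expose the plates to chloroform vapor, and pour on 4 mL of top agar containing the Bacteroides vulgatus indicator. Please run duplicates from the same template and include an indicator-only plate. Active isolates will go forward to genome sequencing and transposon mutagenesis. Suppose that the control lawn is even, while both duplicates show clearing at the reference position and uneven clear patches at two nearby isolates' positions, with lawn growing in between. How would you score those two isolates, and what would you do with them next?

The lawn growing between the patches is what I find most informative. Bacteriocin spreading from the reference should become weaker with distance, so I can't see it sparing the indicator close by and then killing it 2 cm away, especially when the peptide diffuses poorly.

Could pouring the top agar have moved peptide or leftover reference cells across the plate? Chloroform should have killed leftover cells, but the peptide may well remain active. If it enters agar poorly, much of it could still be on the surface when 4 mL of liquid flows across. It could be lifted, set down elsewhere and stay there, leaving ragged patches with healthy lawn between them. The intervening growth therefore argues only against diffusion.

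Would that happen at the same positions twice? With twelve spots on a plate, a stray patch can easily cover one, and the duplicates share a layout and were probably poured alike. The control had no peptide to move. These plates cannot separate activity of the isolates from material carried over from the reference.

I would score both as unresolved and hold them back from sequencing and mutagenesis. I would repeat the overlay in duplicate with each isolate alone on its own plate, keeping the reference on a separate plate. An isolate that inhibits again goes forward, even if its clearing is irregular, and one that does not is negative under these conditions.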